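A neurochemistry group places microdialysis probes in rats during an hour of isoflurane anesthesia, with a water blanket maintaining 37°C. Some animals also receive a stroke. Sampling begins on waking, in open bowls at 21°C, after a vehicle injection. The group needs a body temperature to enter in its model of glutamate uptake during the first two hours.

Each sample comes from a body obeying C × dT/dt = production + blanket heat − loss, where C is heat capacity. Removing the blanket while regulation remains impaired makes the right side negative, however quickly isoflurane clears. Provisionally, model a descent to about 34.5°C at 45 minutes, followed by slow rewarming. Add no automatic fever term, since filament occlusion leaves even warmed hypertensive rats near 37–38°C. The depth is uncertain, especially with stroke, so replace this curve with implanted-logger readings taken every five minutes.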